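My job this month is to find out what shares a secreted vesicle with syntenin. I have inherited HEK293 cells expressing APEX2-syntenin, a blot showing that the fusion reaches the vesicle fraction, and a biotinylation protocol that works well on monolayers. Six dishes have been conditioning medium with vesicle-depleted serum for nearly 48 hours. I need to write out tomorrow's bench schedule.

The order matters most. It is tempting to label everything in the dish, since the reagents cross membranes, but that can give labelled cells and blank vesicles despite the packaged fusion. Dilution is the suggested reason, and concentrating afterwards will not rescue it. I need a pellet before I start the reaction.

So I will take the medium off first and label the cells separately. I will clear it at 300 × g for 10 minutes and 2,000 × g for 20, ultrafilter to a tenth of the volume, and precipitate with polymer.

The intact pellet gets 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute. I must pipette without dislodging it. I will quench and wash in 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then lyse in RIPA with quenchers.

The evidence behind this is only qualitative, so I want to see my own streptavidin smear clearly exceed that of a pellet given no peroxide. Both then go onto beads, which lets me recognise precipitated contaminants.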